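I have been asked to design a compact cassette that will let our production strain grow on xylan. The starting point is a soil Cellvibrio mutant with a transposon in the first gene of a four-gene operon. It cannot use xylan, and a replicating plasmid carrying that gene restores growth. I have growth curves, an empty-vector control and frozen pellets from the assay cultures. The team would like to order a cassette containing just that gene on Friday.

The order depends on which gene restored growth, and the curves cannot tell me. The transposon may have silenced the other three. Even a replicating plasmid can cross over with the chromosomal copy beyond the insertion, putting its promoter ahead of them. The empty vector has no matching sequence, so it cannot reveal this. Evidence for the mechanism is limited, which means I need to examine our own cells.

I will run RT-qPCR for the three downstream genes on the wild-type, mutant, empty-vector and rescued pellets. On DNA from the rescued pellets, I will test for integration by vector-to-chromosome junction PCR, and for loss of the transposon with chromosomal primers outside the cloned region.

If growth recovered while those genes stayed silent, the first gene suffices for rescue and is a reasonable candidate for the cassette. If their transcripts returned, we have only implicated the operon. I would then hold the order, give the mutant just the downstream genes, confirm their expression and repeat the growth curves.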